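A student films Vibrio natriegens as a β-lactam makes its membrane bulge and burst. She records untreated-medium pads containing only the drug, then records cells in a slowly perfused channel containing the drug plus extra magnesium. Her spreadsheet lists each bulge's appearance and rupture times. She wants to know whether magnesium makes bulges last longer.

How do these lifetimes arise? Attached bulges grow until they burst. Even slow flow can detach them, halting growth and prolonging the recorded times.

Which comparison isolates magnesium? She needs the same channel, flow, drug and medium changes without extra magnesium, because comparing with pads mixes magnesium's effect with flow's.

What else should she score? Detachment, seen as a gap or independent movement, counts as its own outcome. Its contribution is uncertain, especially in this species, so she should check whether her longest-lived bulges separated and stopped growing.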